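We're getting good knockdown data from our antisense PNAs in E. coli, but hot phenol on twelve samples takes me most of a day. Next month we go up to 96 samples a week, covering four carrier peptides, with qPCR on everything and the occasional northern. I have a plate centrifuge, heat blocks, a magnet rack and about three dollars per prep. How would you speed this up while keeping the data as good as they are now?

I'd move to a short hot lysis followed by magnetic bead cleanup in 96-well plates. Expect about three hours per plate and, with homemade SPRI beads, roughly one to two dollars per prep including DNase.

Stop 0.5 mL of culture with 0.1 mL of ice-cold 5% phenol in ethanol in a deep-well plate, spin at 3,000 to 4,000 g for 10 minutes in the cold, drain and freeze. Resuspend in 50 µL of TE with 1 mg/mL lysozyme for five minutes, then add 50 µL of 2% SDS with 0.4 mg/mL proteinase K. Transfer to a PCR plate and heat at 55 °C for 15 minutes. The protease should also help free RNA from cationic carriers.

Bind 50 µL of lysate with 90 µL of beads, wash twice with 80% ethanol and elute. Digest with DNase for 30 minutes at 37 °C, repeat the cleanup and elute in 40 µL. You should get a few micrograms. Standard bead conditions lose small RNAs, so add isopropanol to about 40% at both binding steps if those matter.

Before switching, split twelve cultures between this and hot phenol, covering untreated cells and all four carriers as intact conjugates. Compare yield, integrity, rRNA band positions, no-RT controls and knockdown, aiming for agreement within about half a cycle in ΔΔCt. Also spike conjugate into an untreated lysate, because carried-over PNA can block reverse transcription and mimic knockdown. Placing amplicons downstream of the binding site reduces that risk.

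Run the same checks if you try hot formamide (RNAsnap) as a cheaper shortcut. In Salmonella it can shift the rRNA bands after Tat-PNA treatment despite column cleanup, which testing only free Tat or another carrier would miss. E. coli may behave differently.

If the beads clump or one carrier gives poor recovery or shifted bands, use guanidinium lysis after the lysozyme and generic 96-well silica plates, which suit your centrifuge and can fit your budget. Keep hot phenol for the occasional northern, where you want more RNA and the full size range, and freeze a spare pellet for it at each harvest. Spread carriers and controls across every plate so that a bad batch never looks like a peptide effect.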